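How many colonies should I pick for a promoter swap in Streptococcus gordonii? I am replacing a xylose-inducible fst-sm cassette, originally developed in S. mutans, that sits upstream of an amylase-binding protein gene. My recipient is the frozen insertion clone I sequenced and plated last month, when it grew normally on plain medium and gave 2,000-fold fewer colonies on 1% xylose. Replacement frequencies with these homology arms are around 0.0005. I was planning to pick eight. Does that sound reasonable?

Yes, eight is reasonable, and you can go ahead.

Trouble arises when someone borrows a selection figure from another species, strain, locus, or cassette variant. Repressor alleles that look equivalent in S. mutans can be a thousandfold apart in S. gordonii, where XylR(A7T) works and XylR(A7S) essentially does not. Someone with an untested insertion would need to sequence it and compare variants before relying on it.

Your figure comes from the very clone you will transform. It already reflects your allele, your host, and your insertion site, and the clone grows normally without inducer. Another variant comparison would not change your decision.

1. Grow the recipient from that frozen stock without xylose.

2. Transform it with the new promoter fragment, and carry a no-DNA sample through the same procedure.

3. After your usual recovery period, plate dilutions of both on the same 1% xylose medium you used last month. Expect some colonies on the control, because a 2,000-fold reduction still leaves survivors.

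4. Estimate the correct fraction as p = f/(f + 1/R), where f is the replacement frequency and R is the fold reduction. Here, p = 0.0005/(0.0005 + 0.0005) = 0.5. The DNA plates should therefore carry roughly twice as many colonies as the control.

5. Calculate the number needed for a 95% chance of at least one hit as ln(0.05)/ln(1 − p). That gives 4.3, which rounds up to five. Your eight give better than 99% if the estimate of f holds.

6. Streak those eight to single colonies and check for loss of the cassette's antibiotic marker. Amplify the region from the sensitive ones and sequence the new promoter and its junctions.

7. If the edited strain has a phenotype, use complementation to check that a secondary mutation is not responsible.

Freeze a verified isolate and carry on with your expression measurements.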